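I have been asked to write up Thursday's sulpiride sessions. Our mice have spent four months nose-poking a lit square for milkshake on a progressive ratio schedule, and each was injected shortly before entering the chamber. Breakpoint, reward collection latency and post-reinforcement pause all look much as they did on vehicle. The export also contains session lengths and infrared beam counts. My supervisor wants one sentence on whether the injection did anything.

I can't write "no effect" yet. All three measures come from heavily practised behaviour, which can withstand dopamine blockade that already reduces spontaneous movement. Even collecting the milkshake is a trained action. I'll divide each beam's count by session minutes, since the mice quit at different times, and compare drug with vehicle within each mouse, keeping front and rear separate. If those rates fall, my sentence will say that sulpiride reduced activity while task performance held. If they also hold, I'll report no detectable effect at this dose and delay.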